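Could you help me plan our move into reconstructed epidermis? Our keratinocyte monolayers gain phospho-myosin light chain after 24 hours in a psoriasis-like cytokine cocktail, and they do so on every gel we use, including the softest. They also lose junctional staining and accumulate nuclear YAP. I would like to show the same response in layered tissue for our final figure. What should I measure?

Plan for myosin phosphorylation to decrease. Stratified tissue can respond in the opposite direction, and softening a monolayer's substrate does not reproduce its organization. Stain phospho-Ser19 and phospho-Thr18/Ser19 at 24 hours, subtract background, and divide treated tissue intensity by untreated tissue intensity. Look for weaker basal staining and fragmented suprabasal outlines. Junction damage and nuclear YAP should carry over, but neither demonstrates increased phosphorylation. Verify that the cocktail worked using CCL20 induction and monolayers treated alongside. Support comes largely from one cell line, so confirm the direction in independent cultures of yours.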